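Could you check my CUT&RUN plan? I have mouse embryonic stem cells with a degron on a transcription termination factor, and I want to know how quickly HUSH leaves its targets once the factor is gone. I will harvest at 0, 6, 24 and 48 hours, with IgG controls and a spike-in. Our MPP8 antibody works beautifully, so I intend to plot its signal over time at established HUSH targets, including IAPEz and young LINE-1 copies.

Add TASOR at every time point. CUT&RUN, like ChIP, locates the protein your antibody recognizes, whatever its partners. MPP8 belongs to HUSH but also associates with KRAB zinc finger–TRIM28 complexes, and IAPEz can host both. Your MPP8 curve could climb there while HUSH is leaving.

1. Tag endogenous TASOR in the degron line, since its antibodies are unreliable. Profile the tag and MPP8 at every harvest, and map TRIM28 too.
2. Using time zero, label peaks as carrying both subunits or MPP8 alone. Subdivide them by TRIM28 and H3K9me3, keeping LINE-1 and LTR elements apart.
3. Plot log2(signal at time t/signal at time zero) for each subunit and class after normalization.
4. Take the departure of HUSH from the TASOR curve. Report any accompanying MPP8 rise as increased independent binding.
5. Inspect the MPP8-only peaks. A matching rise at those bound by TRIM28 points to an effect outside HUSH.

TASOR at time zero alone would not be enough, because the share of MPP8 belonging to HUSH may change during depletion.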